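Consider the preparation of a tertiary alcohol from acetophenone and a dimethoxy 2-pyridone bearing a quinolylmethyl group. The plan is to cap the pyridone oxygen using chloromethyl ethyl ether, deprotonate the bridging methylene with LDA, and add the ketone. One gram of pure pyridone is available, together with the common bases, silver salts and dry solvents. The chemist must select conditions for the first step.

Use dry DMF with diisopropylethylamine (2 equivalents) and chloromethyl ethyl ether (3 equivalents, carcinogenic) for 3 hours at room temperature. Expect oxygen to win by around four to one. The conventional choice, silver carbonate, can send this electrophile wholly to nitrogen, and less polar solvents lean the same way. That matters because the N-protected compound may show the usual anion colour yet never add to the ketone. Since few substrates support this guidance, confirm the separated ether by its methylene carbon near 91 ppm, against 71–78 ppm expected for nitrogen.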